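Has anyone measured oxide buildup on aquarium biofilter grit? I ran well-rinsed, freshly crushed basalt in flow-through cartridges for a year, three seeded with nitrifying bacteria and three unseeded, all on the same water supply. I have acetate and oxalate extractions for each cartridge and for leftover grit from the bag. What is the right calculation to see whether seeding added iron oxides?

Take mean oxalate-extractable iron per gram in the seeded cartridges, subtract the unseeded mean, and give a confidence interval. Treat acetate likewise.

Don't use the bag as your zero. Fresh basalt can release more to these reagents than year-old filter grit despite rinsing, probably because flowing water gradually strips reactive material left by crushing. You could calculate negative "buildup" even with oxides present.

Show the bag values alongside, and describe your result as seeding's relative effect on extractable iron. Identifying new oxides takes independent evidence, such as examination of the grain surfaces.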